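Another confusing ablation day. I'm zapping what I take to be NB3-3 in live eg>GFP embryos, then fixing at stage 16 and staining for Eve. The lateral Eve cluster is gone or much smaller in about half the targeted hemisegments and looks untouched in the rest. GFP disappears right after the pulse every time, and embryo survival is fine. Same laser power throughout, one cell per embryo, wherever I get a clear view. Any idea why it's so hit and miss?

Most likely you're sometimes hitting a different eg-positive neuroblast. NB2-4, NB6-4 and NB7-3 also express it, and NB2-4 is particularly easy to confuse with NB3-3. In the thorax, an extra one, provisionally called NB3-4, sits where you'd expect NB3-3, which lies one place further laterally. Check whether your failures were mostly thoracic. Save a stack before each pulse, check the target against its neighbours and the midline, and stick to a few abdominal segments, which lack the extra cell and have larger EL clusters anyway. If you need the thorax, first confirm the layout in fixed stage 12 embryos, where NB3-3 is Msh-negative and both lookalikes are Msh-positive.

Next is bleaching without killing, because instant GFP loss happens either way. Reimage after 15 to 30 minutes, ideally with a red histone marker, looking for a condensed or fragmented nucleus. If the cell recovers or divides, increase the dose in small steps and keep target depth consistent.

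Timing could also contribute, as EL neurons whose precursors were born before the pulse will survive. That best explains your smaller clusters, so use one-hour collections and ablate as soon as you can identify the cell.

The quickest test is to add anti-GFP to your Eve stain and compare with the opposite side. Normal ELs with another eg lineage missing means mistaken identity, all lineages intact suggests bleaching, and a partial EL cluster suggests a late hit. If GFP comes on too late to catch NB3-3 early, you'll need an earlier marker, or to score only the loss of late-born ELs.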